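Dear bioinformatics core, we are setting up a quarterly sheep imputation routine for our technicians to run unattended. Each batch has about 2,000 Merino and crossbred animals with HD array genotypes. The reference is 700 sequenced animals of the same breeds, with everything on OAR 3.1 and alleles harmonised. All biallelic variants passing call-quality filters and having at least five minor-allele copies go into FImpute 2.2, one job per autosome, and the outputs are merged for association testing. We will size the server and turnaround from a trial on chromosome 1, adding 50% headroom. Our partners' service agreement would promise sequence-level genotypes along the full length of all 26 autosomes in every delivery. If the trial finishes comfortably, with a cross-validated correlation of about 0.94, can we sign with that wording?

Chromosome 1 is a sensible choice for sizing. It is the longest sheep autosome and should carry the most variants, so with 50% headroom I see little reason to worry about memory per job. Assembly and allele mismatches are already dealt with, and your reference covers the right breeds. Variants with only five minor-allele copies will often impute less well than 0.94 suggests, but that is a normal limitation, and your wording does not promise uniform accuracy.

It does promise the full length of every autosome, every time, so I have to ask whether chromosome 1 can vouch for the other 25. Imputation depends on local conditions, because the array markers must identify the right reference haplotype in each stretch. In highly polymorphic or duplicated regions, sequence variants can be very dense while usable array markers are sparse, and mismapped reads can produce false variants that pass call-quality filters. The MHC on chromosome 20 is the obvious candidate, and your trial never touches it. Nothing in your filtering specifically handles such regions, and a chromosome-wide correlation would barely register a few bad megabases even on chromosome 1.

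The risk is a stretch of unusable genotypes, or possibly a job that fails for reasons extra hardware will not fix. With one job per autosome and an unattended merge, a local failure could leave a whole chromosome out of a delivery. I cannot say that will happen, but I am confident the trial does not rule it out.

So I would not sign that wording. First run one full-sized batch through all 26 autosomes, checking completeness and cross-validated accuracy in windows along the merged output. Then sign for imputed genotypes across the 26 autosomes, excluding regions that fail agreed quality criteria and are listed with each delivery.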